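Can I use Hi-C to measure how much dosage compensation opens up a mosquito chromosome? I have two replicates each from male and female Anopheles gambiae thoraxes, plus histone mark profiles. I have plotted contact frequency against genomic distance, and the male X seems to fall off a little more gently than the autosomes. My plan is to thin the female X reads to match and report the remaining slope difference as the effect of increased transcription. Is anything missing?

You need a control for homolog pairing. Mosquitoes pair their homologs in somatic cells, so the male X lacks a partner as well as being upregulated. Merely subtracting inter-homolog contacts would steepen the curve, because their share grows with distance. Yet simulations predict that an unpaired chromosome refolds and decays more slowly, even with unchanged chromatin states, probably because it is more flexible. Neither thinning nor phasing female reads reproduces that.

Start by measuring the shift. Downsample raw cis counts to equal coverage and balance each chromosome separately, omitting the first two diagonals. Take the median at each separation and fit log P = a + b log s. With 25 kb bins, try 50–375 kb and check that it looks linear. Compare the male X-minus-autosome difference with the female one and with the differences among autosomes. Repeat for both replicates and another normalization.

Then comes the part that decides your interpretation.

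1. Build self-avoiding, semiflexible chains of 10 kb beads, labelled by state from your histone profiles. Begin with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and a density of 0.009 bp/nm³.
2. For the paired run, start the homologs together and tether about 100% of active, 75% of Polycomb and 50% of other beads. Substitute mosquito pairing estimates if you have them.
3. For the unpaired run, start them apart without tethers. Change nothing else, and rerun the dynamics so they can refold.
4. Collect a few hundred trajectories per condition, count contacts within 160 nm and fit as above. The slope difference estimates what unpairing alone does.
5. Split the measured and simulated curves by state. Active chromatin decays slowly even when paired, so a shift that extends to inactive chromatin is consistent with lost pairing.

The prediction rests on one Drosophila model, with flexibility inferred. Check that your paired run reproduces your female X before assigning any remainder to transcription.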